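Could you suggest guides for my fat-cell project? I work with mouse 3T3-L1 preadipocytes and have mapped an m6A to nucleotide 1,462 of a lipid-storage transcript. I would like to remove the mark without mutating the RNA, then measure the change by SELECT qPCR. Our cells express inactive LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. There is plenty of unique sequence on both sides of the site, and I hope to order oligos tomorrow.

Order a spacer that covers the methylated adenosine. Take nucleotides 1,448–1,475, confirm that this 28-nt window is unique, and use its reverse complement. Add one or two shifted windows that still contain 1,462, and keep whichever demethylates best.

Leaving the base exposed seems sensible because ALKBH5 prefers single-stranded RNA, but with your fusion a guide just 3 nt away can fail. Offsets that suit other Cas13 editors do not transfer. Evidence for this sharp boundary is thin, so check it in your cells with one flanking guide, expecting a negative.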